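The cycloheximide test is meant to identify genes that a stimulus can switch on without new protein synthesis. Some transcripts are held back by the drug initially but then recover, probably through stress signalling and the loss of repressors. Measured only late, they are misclassified as needing no new protein.

The general difficulty is that a system goes on changing after the informative event, until the record of that event is gone.

**Worked case**

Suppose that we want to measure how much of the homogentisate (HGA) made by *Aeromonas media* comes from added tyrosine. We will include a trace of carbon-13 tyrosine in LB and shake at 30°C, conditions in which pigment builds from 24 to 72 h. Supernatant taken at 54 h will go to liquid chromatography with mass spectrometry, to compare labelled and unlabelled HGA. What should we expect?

This design also inspects a passing state after a long, unobserved interval, so later reactions have time to erase it. The free HGA pool corresponds to the early inhibition, and its disappearance to the recovery. The chemistry is different: HGA probably oxidizes rapidly, while its products keep polymerizing and deepening the colour. Expect little or no HGA of either mass. There would be no ratio to calculate, and the missing label might be misread as unused tyrosine.

Move the collection to the first appearance of brown, around 24 h. Continued darkening is no assurance that precursor remains. HGA is highest at onset and very low 12 h to either side, a pattern established mainly in one strain. Watch the labelled culture itself, and if possible take flanking samples 6 h apart. Clear, acidify and freeze each one without delay.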